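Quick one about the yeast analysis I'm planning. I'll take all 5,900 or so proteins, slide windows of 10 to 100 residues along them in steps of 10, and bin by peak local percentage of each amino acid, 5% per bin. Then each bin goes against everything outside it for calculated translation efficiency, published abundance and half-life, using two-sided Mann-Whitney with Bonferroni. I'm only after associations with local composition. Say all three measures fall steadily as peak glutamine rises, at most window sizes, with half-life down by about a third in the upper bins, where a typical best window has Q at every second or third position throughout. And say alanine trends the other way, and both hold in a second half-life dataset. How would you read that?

Taking each protein's peak window gives long proteins more chances to score highly, and long yeast proteins tend to be less abundant, so my first thought is whether length could produce the trend. It can shuffle proteins among the lower bins, particularly with 10-residue windows, where three glutamines already make 30%. But glutamine is only about 4% of yeast residues, and your upper bins have roughly 33 to 50%. Sustained over several tens of residues, that is far beyond what extra sampling would turn up, and your trend holds at most window sizes. A general advantage for long proteins would also push glutamine and alanine in the same direction, whereas they go opposite ways. Length is therefore an unlikely explanation for the pattern.

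I'd read it as a real, residue-specific association. Proteins with more glutamine-rich regions tend to have lower calculated translation efficiency, lower abundance and shorter half-lives, while those with alanine-rich regions tend towards the reverse. A one-third drop in half-life is substantial, corresponding to a turnover rate about 50% higher, and the second dataset makes a quirk of one measurement method unlikely. The steady gradient and the spacing of the glutamines also suggest that the association extends to dispersed enrichment, without requiring an unbroken polyQ tract.

Go ahead as planned, and report the median and protein count for each bin alongside the corrected p-values.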